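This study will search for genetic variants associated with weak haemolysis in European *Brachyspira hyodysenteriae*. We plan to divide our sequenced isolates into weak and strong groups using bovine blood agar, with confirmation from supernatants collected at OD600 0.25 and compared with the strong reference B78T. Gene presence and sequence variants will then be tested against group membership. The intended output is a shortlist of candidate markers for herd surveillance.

**Rationale.** The shortlist depends on who goes into the weak group. An isolate can be weak on agar and at OD600 0.25, yet match B78T at 0.55. The proposed tests would pool it with isolates that remain weak, which could hide a variant shared only by the latter. We will therefore add a denser harvest before fixing the groups.

**Phenotyping.**

1. Every plate-weak isolate will be sampled at OD600 0.55 ± 0.05 as well as 0.25 ± 0.05. Each run will contain density-matched B78T and an established weak strain.
2. The first batch will contain weak isolates from outside the main European weak subclade, with one from inside it. The remaining members will follow, since lineage is not a proven guide to the outcome.
3. Lysis of sheep erythrocytes will be read at 450 nm, with fresh broth as the negative control and 2% Triton-X as the positive control. Each density will have its own comparison with B78T.
4. Supernatants that reach the reference level will be titrated in twofold steps beside B78T to check for saturation. Equality will be judged at dilutions giving partial lysis.

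**Coding.** As a working convention, plate-weak isolates will be assigned as follows.

| Result at OD600 0.55 | Group |
|---|---|
| The isolate remains below B78T. | Weak |
| It matches B78T undiluted but falls behind on dilution. | Weak |
| It matches B78T both undiluted and diluted. | Strong, flagged weak/strong |

Measurements from both densities will stay in the dataset, because each is valid for its own condition.

**Association.** Variants will be tested with allowance for population structure and multiple comparisons. Flagged isolates will be identified in every candidate table, and hits will be described as markers of laboratory haemolysis, without claims about disease in pigs. We will lock the groups and start the genome analysis once every plate-weak isolate has its denser result.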